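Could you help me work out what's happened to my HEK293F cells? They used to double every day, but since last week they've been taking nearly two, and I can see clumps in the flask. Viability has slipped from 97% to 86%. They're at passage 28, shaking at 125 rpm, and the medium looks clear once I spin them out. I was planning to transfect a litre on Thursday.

The likeliest explanation is stress from a change in culture conditions, such as overgrowth, a new bottle of medium or an incubator fault. I'd postpone the litre, since cells at 86% viability usually give poor yields, and thaw an early vial today. Passage 28 is near the usual limit of about 30, though age alone rarely causes such a sudden decline.

Look first at last week's records. Going much above 3 million cells per ml, or splitting below about 0.2 million, can set them back for several passages. If the trouble coincided with new medium, try another lot, protected from light. Then ask whether anyone sharing the shaker has problems, and independently check for 37°C and 8% CO2, with water in the tray. Your 125 rpm is fine on a 19 to 25 mm orbit, provided the flasks are vented and no more than a third full.

The other real candidate is mycoplasma, which leaves the medium clear. Run a PCR or luminescence test on spent medium now, and keep these cells apart from the new thaw. If it's positive, discard the culture and its opened medium, and test your stocks.

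Meanwhile, let the clumps settle for a minute or two, take the suspended cells and spin them at 100 g for five minutes. Reseed at 0.5 million per ml in two flasks, one with your current medium and one with another lot, and count daily. Recovery in both suggests a passing stress, while recovery only in the new lot implicates the medium. If neither recovers, suspect the incubator, infection or the cells themselves. Avoid anti-clumping agent, which interferes with transfection.

Go ahead once they double daily and exceed 95% viability for two passages, ideally after a 30 ml test transfection. From a fresh vial, allow about two weeks.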